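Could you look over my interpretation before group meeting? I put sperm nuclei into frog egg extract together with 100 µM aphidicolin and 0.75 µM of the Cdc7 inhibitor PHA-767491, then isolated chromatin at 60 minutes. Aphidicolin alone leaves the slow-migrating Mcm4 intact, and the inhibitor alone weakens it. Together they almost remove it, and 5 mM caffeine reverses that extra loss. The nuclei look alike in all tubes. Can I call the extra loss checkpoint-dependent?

Yes, you can. Dosing at time zero causes trouble with etoposide, which traps topoisomerase II on decondensing sperm, keeps nuclei small and reduces bound Cdc7 regardless of the checkpoint. That drug should wait about 30 minutes. You used aphidicolin, which stalls polymerases without trapping topoisomerase, and your nuclei assembled alike. Keep your schedule.

For the figure, split each Mcm4 band into upper and lower halves of equal height and plot 100 × upper signal / total signal. Compare the combination with each single drug and with the caffeine sample. Include a checkpoint marker such as phosphorylated Chk1.

The likely explanation is that checkpoint kinases bring protein phosphatase 1 to chromatin. Cdc7 ordinarily replaces phosphate faster than this enzyme removes it, and your partial inhibition lets the removal show. State that the extra loss requires the checkpoint when Cdc7 activity is reduced.

Other labs have had mixed results, so check that the pattern repeats in another batch of extract, titrating the inhibitor again.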